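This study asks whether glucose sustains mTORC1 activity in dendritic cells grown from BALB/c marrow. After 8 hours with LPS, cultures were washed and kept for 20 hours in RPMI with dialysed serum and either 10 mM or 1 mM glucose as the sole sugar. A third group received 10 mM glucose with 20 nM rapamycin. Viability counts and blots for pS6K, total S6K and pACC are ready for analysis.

We will compare the two glucose groups directly. Such a comparison can mislead when galactose replaces the missing glucose, because respiration then holds AMPK off and preserves mTORC1 activity. These cultures received no replacement sugar, so that concern does not apply.

Within each preparation, we will normalise pS6K to total S6K and compare 1 mM with 10 mM, taking rapamycin as the inhibited baseline. Lower pS6K, with higher pACC and maintained viability, will be read as glucose dependence at this time point. An unchanged signal will mean that 1 mM sufficed.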